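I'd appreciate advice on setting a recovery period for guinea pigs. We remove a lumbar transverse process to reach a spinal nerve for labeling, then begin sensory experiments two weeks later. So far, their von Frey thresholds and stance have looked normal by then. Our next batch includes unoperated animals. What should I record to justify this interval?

An animal can have a normal threshold yet overreact to stronger forces. Test both groups at baseline and two weeks, using species-appropriate filaments extending well beyond threshold. Rate reactions 0 to 4 for nothing, contraction, withdrawal, retreat, and licking or biting. Integrate the mean rating's excess over 1.2 across force, always starting at the preoperative threshold. Compare the change in area between operated-side and unoperated animals' paws, accepting two weeks only if the confidence interval excludes a meaningful excess. The rat evidence is thin and mixed, so verify this in guinea pigs.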